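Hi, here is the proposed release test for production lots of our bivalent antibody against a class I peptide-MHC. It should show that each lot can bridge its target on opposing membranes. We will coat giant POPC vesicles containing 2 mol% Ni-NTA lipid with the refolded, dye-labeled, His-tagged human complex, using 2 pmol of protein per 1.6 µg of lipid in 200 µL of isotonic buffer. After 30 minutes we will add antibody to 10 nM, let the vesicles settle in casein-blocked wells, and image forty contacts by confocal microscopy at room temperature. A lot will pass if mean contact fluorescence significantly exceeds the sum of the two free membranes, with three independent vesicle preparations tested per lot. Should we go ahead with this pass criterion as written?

My first thought is that the criterion makes sense. Two membranes that merely touch should give the sum of their fluorescence, so an excess suggests that something is trapping protein in the contact. But does that something have to be the antibody?

I doubt that dosing is the problem. The complex is at 2 pmol / 200 µL = 10 nM, matching the antibody, so there is no large antibody excess to suppress bridging. Casein should limit adhesion to the well, and three preparations should expose an occasional bad batch of vesicles. Neither would reveal a bias present in every preparation.

That leaves me with the assumption that coated vesicles show no enrichment on their own. Proteins confined to facing membranes can accumulate through interactions too weak to notice in solution. The refolded complex might associate with itself across the gap, perhaps through a partly unfolded fraction or its dye, and any multimers carrying several His tags might link both membranes. Contact geometry and dye polarization could also move the optical baseline away from a simple sum. I don't know that any of these occurs here, but the plan never measures that baseline, and forty contacts per test could make a small artifact significant. An inactive lot could then pass.

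The cheapest way I can see to remove that dependence is to split each coated preparation and give one portion only the antibody's formulation buffer.

So I would not adopt the criterion as written. I would divide contact intensity by the sum of the two free membranes and require this ratio to exceed that of the matched antibody-free portion by a preset margin, treating the three preparations as the replicates. I expect active lots to clear that baseline. I am unsure whether the complex alone will enrich, but confident that a release test needs to exclude it.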